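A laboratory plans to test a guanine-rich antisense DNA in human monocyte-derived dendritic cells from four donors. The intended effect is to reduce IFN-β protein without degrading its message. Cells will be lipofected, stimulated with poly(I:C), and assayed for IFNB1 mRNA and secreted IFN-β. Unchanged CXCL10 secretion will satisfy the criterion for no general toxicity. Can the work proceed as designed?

The design infers the absence of widespread harm from the survival of a single product. Such an inference fails whenever that product is exempt from the harm, and some messages do remain in use when translation is broadly repressed. Here a general shutdown that spared CXCL10 would give exactly the pattern defined as success. A toxic oligonucleotide could be advanced as a precise one.

Lipofected ODN2216-like DNA, which is also G-rich, produces this very pattern in THP-1 monocytes: interferon is silenced with the bulk of translation, and CXCL10 escapes. Whether a different oligonucleotide does so in these dendritic cells has to be tested, but CXCL10 cannot serve as the toxicity criterion meanwhile.

The laboratory should add a viability assay, untreated cells and a control oligonucleotide with the guanine runs replaced by thymines. Wherever interferon protein falls without its mRNA, it should profile polysomes on 10–50% sucrose gradients at about eight hours, then measure IFNB1 and CXCL10 in four fractions containing equal foreign RNA. Because poly(I:C) can itself repress translation, the baseline is stimulated cells given the control oligonucleotide, and a selective inhibitor should match their overall profile. Polysome loss, with IFNB1 shifting lighter and CXCL10 heavier, would indicate shutdown and escape instead.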